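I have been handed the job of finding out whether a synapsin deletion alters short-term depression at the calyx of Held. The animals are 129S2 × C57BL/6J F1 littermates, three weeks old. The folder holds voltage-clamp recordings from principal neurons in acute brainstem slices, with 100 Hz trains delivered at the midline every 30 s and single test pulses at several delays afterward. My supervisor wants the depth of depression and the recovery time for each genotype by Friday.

My first question is whether the opening response of each train comes from a rested synapse. In an anesthetized mouse of this cross, it probably would not. Activity arising in the cochlea keeps the calyx firing at tens of hertz in silence, and sound then adds little depression. For that experiment I would want young adult C57BL/6J mice and would concentrate on cells below 20 Hz.

These are slices, though. The cochlea is disconnected, and the afferents are essentially silent until stimulated. Thirty seconds between trains allows ample recovery. I have no reason to request another strain or to sort cells by spontaneous rate.

I will do the ordinary analysis. After checking series resistance and the stability of the first EPSC across sweeps, I will divide the mean of the last few EPSCs by the first. I will then fit test-pulse amplitude against delay to obtain each cell's recovery time course. All cells that pass quality control go into the genotype comparison, with mouse as a grouping factor.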